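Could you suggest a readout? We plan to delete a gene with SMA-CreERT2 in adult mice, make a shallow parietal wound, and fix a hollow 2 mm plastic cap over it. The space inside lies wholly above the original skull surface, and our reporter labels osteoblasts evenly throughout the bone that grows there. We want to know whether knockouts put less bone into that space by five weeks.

With a selective driver and a bulk outcome, I first ask whether the total includes something that could mask the change. In progranulin-related dementia, for example, staining all forms of an enzyme can hide loss of the mature one as an immature one accumulates. In full-thickness parietal defects, the mask is dural bone, which makes up about 60% of new growth and mostly escapes SMA-CreERT2. There you would trace outer, edge and dural bone separately and test the labelled sites.

Such masking needs untargeted material inside the measured volume. Your space contains neither dural bone nor old skull, and its bone is labelled throughout. Ordinary microCT will do. Measure total bone volume inside the cap, use one threshold for all scans, and compare genotypes with one value per mouse.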